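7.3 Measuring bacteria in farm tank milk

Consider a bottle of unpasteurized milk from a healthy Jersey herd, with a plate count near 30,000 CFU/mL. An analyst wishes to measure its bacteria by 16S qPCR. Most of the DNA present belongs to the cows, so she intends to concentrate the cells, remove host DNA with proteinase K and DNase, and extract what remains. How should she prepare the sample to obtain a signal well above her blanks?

She should add EDTA while the milk is still whole. EDTA binds the calcium that holds casein micelles together, and without it centrifugation packs casein and cells into a clot. Briefly treating that clot with EDTA looks equivalent, but expect only a quarter to a third as much signal, a delay of roughly 1.6–2 cycles. Leftover casein probably impedes proteinase K during host depletion.

Combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to give 30 mM EDTA. Centrifuge for 20 minutes at 13,000 × g and 4 °C, remove the fat, and confirm that the pellet is not clotted. Deplete host DNA, lyse with both enzymes and beads, and purify on a column. Judge the extract by qPCR against blanks, because successful depletion itself lowers total DNA about tenfold.

The supporting evidence is narrow and does not separate timing from dose or contact time. Check the gain on split samples, particularly for processed milk or workflows without host depletion.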